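Dear student,

Add calcium chloride to a mild extract of kelp and you get a pellet that you can dry, weigh and label "alginate". Analyse its sugars, however, and alginate may prove a minor ingredient, because calcium collects other material too. A procedure's name doesn't guarantee what it counts, and the error is worst when the target is scarce.

I thought of this on reading your plan.

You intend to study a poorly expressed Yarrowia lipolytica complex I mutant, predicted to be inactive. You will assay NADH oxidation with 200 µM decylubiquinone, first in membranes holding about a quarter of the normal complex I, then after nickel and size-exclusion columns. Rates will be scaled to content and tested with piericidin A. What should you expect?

Your assay is also named for one thing while responding to several, and whatever else responds will be added in. The NADH rate is your pellet, and complex I is the scarce alginate. The remainder comes largely from NDH2, Yarrowia's alternative NADH dehydrogenase, which piericidin doesn't inhibit.

Expect the membranes to look active and resistant even if the prediction is right, with your scaling multiplying the false rate by four. Purification may not rescue you, because NDH2 can persist through both columns, more in some preparations than others.

Please use 200 µM deamino-NADH at both stages, since complex I oxidises it and NDH2 practically doesn't. Compare unscaled rates with those of equivalent wild-type material given 1 µM piericidin. If the mutant matches that level and the inhibitor makes no difference, report no detectable activity, and give its content as a separate number.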